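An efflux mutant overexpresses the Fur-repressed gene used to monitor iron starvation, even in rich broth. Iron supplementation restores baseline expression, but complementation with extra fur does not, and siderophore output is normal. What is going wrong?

The mutant may not be starved at all. One elevated gene, normal siderophore output and no effect of extra Fur make me suspect a second regulator, though real shortage remains possible, since Fur needs iron to repress.

I would consider these causes, in order:

- Envelope stress is driving your gene. In Vibrio cholerae, losing RND efflux activates Cpx, apparently through retained siderophore, and Cpx induces the Fur target hutA. Added iron also turns Cpx off, so rescue doesn't prove starvation. There, measure cpxP and delete cpxR in both mutant and parent. In other species, first establish what else regulates your gene.
- The siderophore or a precursor is accumulating and lowering the iron available to Fur. Normal output doesn't exclude this, because increased synthesis can mask inefficient export, and the CAS assay also detects some precursors and breakdown products. Delete an early biosynthetic gene in both mutant and parent. If the expression gap closes, you have a cleaner strain for further work, but the siderophore could have been causing either stress or shortage.
- Another retained metabolite is chelating iron or causing oxidative stress that inactivates iron-bound Fur. Suspect this if the gap survives the siderophore deletion. Check peroxide and superoxide response genes, and test whether added catalase or anaerobic growth lowers expression, remembering that anaerobiosis also makes iron more available.
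- Iron uptake is impaired because losing the pump has disturbed the envelope or proton motive force. This predicts lower total iron and poor growth with a chelator, even without siderophore synthesis. Restoring the pump at native levels should correct it.

Before building strains, run qPCR on your gene and two or three Fur targets from other operons in the parent, mutant and pump-complemented mutant, with and without 50 µM fresh FeSO4, harvesting at matched OD. Include a chelator-treated positive control. If all the genes rise in the mutant and respond to iron, the starvation signal is general. If only yours rises, and deleting cpxR closes the gap, attribute it to Cpx, with no evidence of iron limitation in that broth. If restoring the pump fails, sequence the strain.

Alongside that, assay siderophore in washed cell extracts as well as supernatants, normalized to biomass. A higher cell-associated fraction is the quickest evidence for retention. Should genetics leave it unresolved, compare the extracts by LC-MS. Use one broth lot throughout, since iron content varies between lots.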